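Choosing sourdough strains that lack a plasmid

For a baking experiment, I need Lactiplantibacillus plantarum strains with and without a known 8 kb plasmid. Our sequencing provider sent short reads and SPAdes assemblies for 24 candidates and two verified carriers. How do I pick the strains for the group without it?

Picking strains with no assembly hit is the usual route, but it could put carriers in your control group. SPAdes sometimes leaves no contig or graph node for a plasmid that the reads could reconstruct.

Before choosing, align each candidate's trimmed reads against its assembly and the plasmid together. Coverage across almost the entire plasmid, at a chromosome-normalized depth like your verified carriers', means it is there. Choose only deeply sequenced strains whose reads leave the plasmid's unique regions uncovered, and settle doubtful ones by PCR on the sequenced DNA.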